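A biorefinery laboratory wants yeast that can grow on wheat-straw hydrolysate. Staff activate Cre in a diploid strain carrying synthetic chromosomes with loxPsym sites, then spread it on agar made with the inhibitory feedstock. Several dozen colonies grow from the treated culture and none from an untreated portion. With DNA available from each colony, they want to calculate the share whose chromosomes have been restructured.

The hydrolysate plate demands tolerance alone, so nothing obliges a survivor to have recombined. Let treated cells produce R rearranged and U unrearranged colonies. The desired share is f = R/(R + U).

The untreated plate measures a different quantity, U₀. Concluding that f = 1 from U₀ = 0 assumes U = U₀. Yet treatment changes the population, killing or slowing recombinants and favoring escapers. U can exceed R, though scant haploid evidence cannot predict this diploid's ratio.

We therefore measure f. PCR across loxPsym sites in random colonies identifies a fraction p as rearranged. Of the remaining 1 − p, a fraction q carries missed changes, estimated from split reads and coverage in sequenced negatives. Adding these disjoint groups gives f = p + (1 − p)q. Report counts and uncertainty for both terms.

Raising f requires shrinking U. Install a wild-type loxP cassette whose inversion activates the cell's only functional LEU2, tune induction for switching and survival, and select on just-inhibitory hydrolysate medium verified to be effectively leucine-free. Cre can flip the reporter alone, so f must still be measured.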